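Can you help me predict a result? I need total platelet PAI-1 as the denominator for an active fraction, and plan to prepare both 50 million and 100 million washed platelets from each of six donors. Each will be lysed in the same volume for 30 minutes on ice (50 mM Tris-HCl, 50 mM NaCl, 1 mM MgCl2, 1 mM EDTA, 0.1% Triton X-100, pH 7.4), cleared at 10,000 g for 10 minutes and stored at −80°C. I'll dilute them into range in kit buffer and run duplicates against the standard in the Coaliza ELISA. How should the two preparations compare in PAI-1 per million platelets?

PAI-1 begins mainly in alpha granules. Any lost through activation during washing should be proportionally the same in both preparations if they come from one washed suspension.

Lysis could leave more behind in the larger sample if detergent ran short. However, 0.1% Triton supplies 1 mg per ml, against roughly a few tens of micrograms of lipid in 100 million platelets, which is ample at ordinary volumes of several hundred microlitres or more. Clearing should therefore leave most PAI-1 in the supernatant, with similar fractional losses to debris.

Detergent and storage can convert active PAI-1 to inactive forms, but these remain antigen for a total PAI-1 ELISA. Triton could also affect antibody binding, particularly as the smaller preparation may be diluted less. At roughly 0.5 to 1 ng per million platelets, however, dilution into range should bring Triton down to around 0.01% or so, comparable to or below the nonionic detergent levels routinely tolerated in immunoassays. An appreciable bias is unlikely.

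The two preparations should give essentially the same PAI-1 per million platelets within each donor, allowing for assay and counting error. The 100 million lysate should be about twice as concentrated after correcting for dilution, and either is a suitable denominator.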